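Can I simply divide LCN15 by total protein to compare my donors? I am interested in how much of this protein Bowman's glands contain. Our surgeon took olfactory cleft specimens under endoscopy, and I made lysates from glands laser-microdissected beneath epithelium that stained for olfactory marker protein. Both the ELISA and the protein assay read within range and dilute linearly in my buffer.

Yes, go ahead. Divide LCN15 in µg/mL by total protein in mg/mL, and compare donors in ng/µg.

That ratio can mislead when mucus is sponged from the cleft, because even accurate placement probably picks up mostly respiratory secretions. A small head-down saline lavage is the better default for such mucus work. You, however, cut the glands out from beneath confirmed olfactory epithelium, so you already know where your protein came from. There is no reason to collect differently. Just report the result as gland content, since a lysate does not measure secretion.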